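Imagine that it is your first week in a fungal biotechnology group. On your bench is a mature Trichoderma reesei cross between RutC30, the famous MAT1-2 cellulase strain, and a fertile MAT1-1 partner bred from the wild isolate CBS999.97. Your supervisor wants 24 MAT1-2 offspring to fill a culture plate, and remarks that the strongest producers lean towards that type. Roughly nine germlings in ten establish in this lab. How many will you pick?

Most of you said about fifty, and you would end up with a half-empty plate. Mendel tells you what meiosis makes, but you collect only what lives.

So start by asking where the parents came from. RutC30 is a product of heavy mutagenesis, and its chromosomes are rearranged. With such a parent, some spores can die, and alleles linked to the trouble become rare among the survivors. However randomly you pick, you never pick a dead spore.

Now comes the step that matters most. Get the frequency among unselected, viable offspring of the very parents you are using. For this pair, plan on a little over a quarter being MAT1-2, so p is 0.27. The evidence is narrow, and spore death is a likely explanation that remains unproven. With other parents, type a pilot of fifty to a hundred. If you cannot, assume a pessimistic fraction and freeze spare spores.

What about your supervisor's remark? If a type makes up a quarter of everybody and a third of the best producers, it is enriched, and it is still outnumbered two to one. Never read enrichment as abundance.

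Then do the arithmetic. You want k = 24, and k/p is about 89 isolates on average. To be about 95% sure, find the smallest n where np − 1.645√(np(1−p)) is at least k − 0.5. You get 117. Try the lower confidence limit, 0.22, and you get 144. Divide that by your establishment rate of 0.9, and your cautious answer is 160 germlings.

At the bench, put about thirty ascospores on each water-agar plate, which holds back contaminating conidia. Give them at least 48 hours at 30°C. Once you start a plate, take every germling, including the puny ones, or you will be selecting for growth.

Last, cross your isolates to fertile testers of both types. Work out your own fraction and its binomial interval, and see whether 0.27 was a good guide.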